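A treatment can change a measurement by acting on whatever produces the signal. Screens against dormant malaria count parasites in liver cells, so a kill registers only after the remains are cleared. At doses toxic to the cells, counts often rebound, possibly because clearance fails, and a useful drug looks inactive.

In yeast, a fluorescent protein reports how active a gene is. Yet mating pheromone can raise the amount of that protein per cell whichever gene's switch controls it, exaggerating activation. In both cases, the treatment appears to reach the readout by a second route.

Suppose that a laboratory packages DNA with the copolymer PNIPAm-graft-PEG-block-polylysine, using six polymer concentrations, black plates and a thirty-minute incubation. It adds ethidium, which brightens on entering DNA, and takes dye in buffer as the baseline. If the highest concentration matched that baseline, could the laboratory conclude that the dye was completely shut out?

The polymer, like the drug or pheromone, has a second route, and here it leads to the dye. Such copolymers can dim ethidium by about a quarter with no DNA present. The true baseline then lies lower, and light from accessible DNA can fill the gap unnoticed.

Complete exclusion therefore does not follow. Before quoting a percentage, make an identically handled polymer-plus-dye blank for each concentration and subtract it from the corresponding sample. Divide by the difference between free DNA with dye and dye alone, multiply by 100, and report the result as relative dye accessibility.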